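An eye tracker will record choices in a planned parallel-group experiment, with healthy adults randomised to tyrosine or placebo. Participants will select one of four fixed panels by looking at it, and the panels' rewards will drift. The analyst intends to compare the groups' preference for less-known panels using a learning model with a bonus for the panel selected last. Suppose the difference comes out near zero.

**What would a hasty "no effect" get wrong?**

It overlooks longer-range repetition. In healthy adults choosing among four drifting options, a better-fitting, fading choice trace turns tyrosine's near-zero exploration effect into a borderline decrease. Gaze choices could share that sensitivity.

**What should be fitted?**

Fit the planned model, then replace its last-choice indicator with H ← H + α(chosen − H). Start H at zero, code chosen as 1 or 0, and estimate α between 0 and 1.

**What if they disagree?**

Use the trace if it fits better and separates simulated exploration and repetition shifts. Otherwise, report both.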